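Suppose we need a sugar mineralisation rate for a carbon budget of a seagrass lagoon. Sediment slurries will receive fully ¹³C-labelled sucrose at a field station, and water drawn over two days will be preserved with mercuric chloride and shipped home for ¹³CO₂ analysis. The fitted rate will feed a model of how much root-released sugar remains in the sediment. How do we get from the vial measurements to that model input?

The usual calculation fits labelled inorganic carbon against sampling time, assuming that each vial stopped changing when it was poisoned. Yet such samples sometimes show signs of continued metabolism despite a nominally heavy dose. Anything respired in transit would be credited to the incubation, and the model would retain too little carbon.

Start with what a vial contains. Let C be its total inorganic carbon per litre of sampled water, x its ¹³C atom fraction and x₀ the natural fraction. Its excess label is

E = C(x − x₀) = R + A,

where R formed during incubation and A formed afterwards. One measurement cannot separate the two, so we need an independent record.

To obtain it, withdraw 5 ml at every time point, starting at zero. Freeze 2 ml immediately at −20 °C and determine its molar sucrose concentration, S, by gas chromatography–mass spectrometry. Seal the remaining 3 ml in a nitrogen-filled, gas-tight vial with 50 µl of saturated mercuric chloride. Confirm that every vial is dosed and mixed.

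Each sucrose molecule carries twelve labelled atoms, so the label lost from the substrate by time t is

L = 12[S(0) − S(t)].

That carbon was either respired or passed into biomass and other products, which we call B. Hence L = R + B, and subtraction gives

E − L = A − B.

Since B cannot be negative, a vial that gained nothing in storage must satisfy E ≤ L. A vial above this limit holds more label than the incubation could have supplied, although the inequality does not tell us why. The equation also shows that a storage gain smaller than B escapes detection. The cross-check has been put into practice without a comparison against relying on poison alone.

Finally, propagate the errors in E and both sucrose measurements, remembering the factor of twelve. Remove and report every vial for which E − L exceeds that error, and fit the lagoon model's rate to the retained points.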